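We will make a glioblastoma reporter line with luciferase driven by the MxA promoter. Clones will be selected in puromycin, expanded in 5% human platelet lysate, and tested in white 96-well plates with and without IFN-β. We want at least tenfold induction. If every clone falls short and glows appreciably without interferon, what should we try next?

Your selection ratio assumes that an undefined supplement contributes no stimulus. Where the environment supplies one, adding more accomplishes little. Wheat lacking a zinc storage transporter is already sterilised by the zinc in compost, so a supplement cannot reduce its yield. Your lysate may likewise be driving the promoter, and you could discard faithful reporters as leaky.

Platelet lysate can activate interferon signalling, including MxA, in glioblastoma cells, and dropping to 2.5% leaves the pathway active. Before recloning, do the following.

1. Move several clones into 10% fetal bovine serum for two or three passages initially.
2. Compare unstimulated luminescence, phospho-STAT1 and native MxA with lysate cultures, using serum as the reference.
3. Retest induction in serum once the baseline is low and steady.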